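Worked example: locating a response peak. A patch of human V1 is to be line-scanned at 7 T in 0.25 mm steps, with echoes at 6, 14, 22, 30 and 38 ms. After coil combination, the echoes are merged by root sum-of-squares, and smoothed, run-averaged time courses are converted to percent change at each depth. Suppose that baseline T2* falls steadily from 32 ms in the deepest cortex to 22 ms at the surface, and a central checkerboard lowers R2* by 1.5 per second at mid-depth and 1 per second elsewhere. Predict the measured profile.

Let's start with what the merged signal measures. Each echo changes fractionally by its echo time multiplied by the fall in R2*. Root sum-of-squares weights those changes by each echo's squared baseline intensity, so we get the fall in R2* multiplied by an effective echo time, which is the mean of our five echo times weighted by exp(−2TE/T2*).

Now suppose we put the peak at the wrong depth despite clean, repeatable time courses. We would suspect this weighting, because percent change removes baseline brightness but leaves the dependence on T2*, and every run shares it. Working it through, we get effective echo times of about 14.8 ms where T2* is 32 ms, 13.7 ms at mid-depth where it is 27 ms, and 12.4 ms at the surface. Sensitivity therefore drops about 16% across the cortex. For the deepest point to match the middle, it would need 50% greater sensitivity, and it has only about 8% more. The weighting tilts the profile but cannot displace this peak.

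We might also suspect the noise floor, since squaring adds noise power and dilutes percent changes. However, even the last echo at the surface retains about 18% of the initial signal, and the strong early echoes dominate. At usable signal-to-noise, this should be a modest attenuation. Smoothing the time courses could trim the amplitudes, but would do so similarly at every depth.

So we predict a positive response of about 1.5% in the deepest cortex, a clear peak of about 2.1% at mid-depth, and about 1.2% at the surface, before any loss from smoothing. The peak is in the right place, on a background that slopes gently down towards the surface. That slope comes from baseline T2*, and fitting R2* across the echoes would remove it.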